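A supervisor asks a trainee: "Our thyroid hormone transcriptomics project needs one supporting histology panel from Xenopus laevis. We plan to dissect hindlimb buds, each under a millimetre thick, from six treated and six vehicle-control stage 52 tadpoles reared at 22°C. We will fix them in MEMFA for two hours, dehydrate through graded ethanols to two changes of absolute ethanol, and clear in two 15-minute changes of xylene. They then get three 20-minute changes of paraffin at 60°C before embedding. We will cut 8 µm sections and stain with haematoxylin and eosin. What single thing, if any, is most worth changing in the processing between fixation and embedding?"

I need the schedule to process both groups adequately, since an artefact confined to one could pass for a hormone effect. Thyroid hormone promotes limb growth and differentiation, so the treated buds may be larger and denser than the controls. That could leave them less well infiltrated, but every bud is stated to be under a millimetre thick. Reagents therefore have less than half a millimetre to travel, and two hours in MEMFA followed by graded ethanols and two absolute changes is a normal treatment for tissue this small.

Could the treated buds have become too hard to cut? At stage 52 I expect mostly mesenchyme under a thin epithelium. Hormone may advance cartilage formation, but early cartilage sections readily in paraffin, and I would not expect enough mineral in something that is still a bud to need decalcification. The yolk that makes early Xenopus embryos crumbly is not a concern in limbs at this stage.

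Next I wonder about the opposite problem, with the smaller control buds becoming overprocessed and shrinking more. Thirty minutes in xylene is enough to clear them without being a prolonged exposure, and an hour in wax at 60°C is mild. Three wax changes should also remove the xylene from the larger specimens. Some shrinkage is inevitable, and loose mesenchyme may shrink a little more than condensed tissue, but that is unlikely to create or conceal the anatomical differences shown in a supporting H&E panel. RNA preservation does not constrain these steps either, because these sections are for morphology.

Tiny buds can be lost or embedded at awkward angles, but ordinary careful handling deals with that, and six per group leaves room for an imperfect block.

I find little risk that this schedule will spoil the sections or distort the comparison. I would change nothing between fixation and embedding and process the buds as planned.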